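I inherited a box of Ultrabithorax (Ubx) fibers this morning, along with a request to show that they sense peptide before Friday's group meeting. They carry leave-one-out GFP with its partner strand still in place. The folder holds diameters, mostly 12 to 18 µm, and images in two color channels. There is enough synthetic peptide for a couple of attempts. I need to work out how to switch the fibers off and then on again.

A dark fiber can hold either available pockets or blocked ones, and its image cannot tell me which. My instinct is to use salt-free acid and let repulsion eject the strand. But afterward I must neutralize, and then the negative patch around the gap will sit beside positive Ubx. They would probably stick together and keep my peptide out.

So I need screening during removal and throughout refolding. Half-molar NaCl won't suffice, while 1.5 M would leave too much glow to see a response. I will use 1.25 M, at the top of the 1.0–1.25 M window, in both my stripping solution (100 mM glycine-HCl, pH 2.0) and my three washes (100 mM sodium phosphate, pH 8.0).

Afterward, I will split the fibers between zero and 120 µM peptide, overnight at 25°C in the same phosphate buffer with 0.5 M NaCl. I will scale green intensity by diameter and blue dityrosine emission, then against untouched fibers. Sticking is only an inferred explanation, so I will trust the gap between those groups as my test.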